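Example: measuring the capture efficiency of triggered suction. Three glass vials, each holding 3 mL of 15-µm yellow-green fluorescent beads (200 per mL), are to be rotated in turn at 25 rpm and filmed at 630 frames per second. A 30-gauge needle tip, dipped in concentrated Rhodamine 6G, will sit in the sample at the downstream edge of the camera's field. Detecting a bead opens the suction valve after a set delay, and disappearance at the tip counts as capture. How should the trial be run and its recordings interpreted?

Move the needle tip or the camera before running the trial, so that beads remain visible for some distance beyond the tip. As arranged, the recordings cannot give a trustworthy capture efficiency.

With the tip at the downstream edge, a bead that enters the needle disappears, but so does a bead that slips past and leaves the field. Both vanish at nearly the same place and time. Filming at 630 frames per second may reveal a bead accelerating towards the opening, but a near miss can also be deflected, and its escape happens out of view. Misses will be scored as captures, inflating the efficiency, and all three vials will share that error.

Frame the image so that a missed bead can be followed for at least several frames past the tip, and reset the valve delay if the distance from detection to needle changes. Score a capture only when a track ends at the opening during suction and does not reappear downstream. Also record passes with suction disabled, which will show how often beads seem to vanish behind the needle, in its rhodamine glow or out of focus.

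For each vial, divide confirmed captures by triggered attempts. Check the total by flushing the needle and line and counting the beads collected. Any footage already taken with the tip at the edge provides only an upper bound on efficiency.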